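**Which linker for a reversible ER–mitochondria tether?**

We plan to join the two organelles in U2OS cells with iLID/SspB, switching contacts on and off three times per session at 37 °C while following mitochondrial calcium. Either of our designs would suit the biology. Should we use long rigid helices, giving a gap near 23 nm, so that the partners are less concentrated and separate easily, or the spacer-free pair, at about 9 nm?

**Best answer**

Your argument concerns one pair of molecules, but you are changing the reach of every link in a patch held by many. How long such a patch lasts can depend on how many links engage. Longer ones probably find partners over a wider area, so the surfaces stay together while individual bonds let go.

Your patch is the organelle contact. If the helices enlarge it, the design chosen for easy release would be the one that lingers, and your second and third calcium responses would start from partly coupled organelles.

At ER–plasma membrane junctions, the order is known, and it is the opposite of what effective concentration predicts. Longer rigid spacers give contacts that form faster, grow larger, dissolve more slowly and settle further above baseline. The mechanism is unproven, and for mitochondria the same order is only a suspicion.

I would start with the spacer-free pair and check it against the long one, at matched expression and illumination. Give one pulse, then follow contact area using wavelengths that don't activate iLID. Allow many minutes, and continue until the trace is flat. Fit the decay with a free plateau, and compare both half-time and residual area. Keep whichever clears better, and confirm that it is back at baseline before each new pulse.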